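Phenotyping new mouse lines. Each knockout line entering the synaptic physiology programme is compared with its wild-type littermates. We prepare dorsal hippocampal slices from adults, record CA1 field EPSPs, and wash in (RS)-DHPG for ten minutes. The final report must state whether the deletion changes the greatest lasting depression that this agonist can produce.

1. Base the comparison on about 1 mM. In adult rat CA1, the familiar 100 µM yields roughly half the available LTD, so altered sensitivity can masquerade as altered capacity.
2. Give separate slices from each genotype vehicle, 10, 30, 100, 300, 1,000 or 3,000 µM. The rat guidance is thinly supported, and mice need their own curve.
3. Report a maximum only when 1 and 3 mM agree, since continued growth means saturation is unproven.
4. Verify stable fibre volleys and blockade by mGlu1 plus mGlu5 antagonists, because high doses might act elsewhere.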